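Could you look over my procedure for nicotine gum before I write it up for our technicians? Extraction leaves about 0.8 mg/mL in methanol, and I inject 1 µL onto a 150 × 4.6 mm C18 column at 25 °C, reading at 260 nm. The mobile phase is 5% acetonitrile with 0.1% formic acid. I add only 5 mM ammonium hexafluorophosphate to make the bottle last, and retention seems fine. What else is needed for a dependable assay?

The salt is the wrong place to save money. With so little counterion, methanolic nicotine can be well retained and still give a differently misshapen peak each time. Ordinary injection limits will not protect you, because this happens even below 0.1% of the column's void volume.

1. Make the aqueous component 20 mM in ammonium hexafluorophosphate, leaving the acid and acetonitrile as they are. This matters most, and it should let you inject 1 µL of methanol.
2. Specify mobile phase as the final diluent wherever practical, particularly if anyone will inject more.
3. If the budget forces low salt and the extraction forces methanol, specify 0.5 µL.
4. Shorten long runs with extra acetonitrile or heat.
5. Have the technicians overlay six injections of the most concentrated real gum extract and judge shoulders, tailing and width alongside area.
6. If those disagree, compare the two diluents at equal nicotine load, then vary volume at constant mass to check whether solvent or overload is responsible.

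Do not assume that 10 mM is a safe compromise. Experience is limited, and any intermediate level needs its own overlay.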